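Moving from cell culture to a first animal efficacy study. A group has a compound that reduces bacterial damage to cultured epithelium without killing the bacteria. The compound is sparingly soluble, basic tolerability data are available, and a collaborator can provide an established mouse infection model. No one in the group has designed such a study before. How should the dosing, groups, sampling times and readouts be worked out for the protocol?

Work backwards from one primary endpoint reflecting tissue protection, since a compound like this may help without lowering bacterial counts. Run exposure and pilot studies before committing to the main experiment.

1. Choose a vehicle for the route. For oral dosing, start with 0.5% methylcellulose and 0.1% Tween 80 at 10 mL/kg, trying cyclodextrin if exposure is poor. For injection, try 10 to 20% hydroxypropyl-beta-cyclodextrin. Avoid DMSO/PEG 400 if possible. Depending on pathogen and schedule, it can itself reduce bacterial counts, inflammation and gut leakage, leaving less damage to prevent, which a vehicle control cannot fix.
2. Measure plasma and target tissue levels at about 0.5, 2, 6 and 24 hours, with three mice per time. Pick a tolerated dose and interval that keep free concentrations above the cell culture EC50, ideally severalfold. If none does, reformulate first.
3. Pilot with about five infected mice per group, checking against saline that vehicle leaves the model unchanged, and that the compound remains tolerated.
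4. Include uninfected vehicle, uninfected high dose, infected saline, infected vehicle, two or three infected dose groups threefold apart, and a positive control if available. Calculate numbers from your collaborator's variability; eight to twelve per infected group is common.
5. Start dosing at or just before infection for proof of concept, leaving delayed treatment for later. Sample at the model's peak injury.
6. Use blinded histology or barrier leakage as the primary endpoint, alongside CFU, inflammatory markers, daily weights and terminal drug levels. Less damage at similar CFU supports your mechanism.

Randomise across cages, and agree the analysis, analgesia and humane endpoints with your collaborator and vet before ethics submission.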